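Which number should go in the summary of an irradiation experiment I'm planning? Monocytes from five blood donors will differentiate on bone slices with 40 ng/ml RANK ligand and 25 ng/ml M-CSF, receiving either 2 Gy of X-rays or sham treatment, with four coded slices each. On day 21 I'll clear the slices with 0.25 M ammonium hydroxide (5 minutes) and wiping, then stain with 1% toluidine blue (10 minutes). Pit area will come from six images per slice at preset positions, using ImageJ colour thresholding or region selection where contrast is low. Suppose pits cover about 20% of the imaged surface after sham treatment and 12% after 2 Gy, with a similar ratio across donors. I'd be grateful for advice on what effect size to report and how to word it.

Once the cells are removed, toluidine blue picks out the matrix exposed by osteoclasts, so stained area records the surface resorbed over the whole culture. Pits are patchy and outlining them takes some judgement, but that could only create a treatment effect if the errors differed between groups. Preset positions and coded slices guard against this, and 24 fields per condition per donor average out much of the patchiness. Scoring noise is very unlikely to produce a similar drop of this size in five donors.

Report the 40% relative reduction in resorbed area. Average the images within slices and the slices within each donor and condition, then take the geometric mean of the five irradiated-to-sham ratios, with a 95% confidence interval calculated on the log scale.

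You could write: "Irradiation with 2 Gy reduced the bone surface area resorbed by day 21 by about 40%, from 20% to 12% of the imaged surface (ratio 0.60, 95% CI [lower, upper]; five donors)."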